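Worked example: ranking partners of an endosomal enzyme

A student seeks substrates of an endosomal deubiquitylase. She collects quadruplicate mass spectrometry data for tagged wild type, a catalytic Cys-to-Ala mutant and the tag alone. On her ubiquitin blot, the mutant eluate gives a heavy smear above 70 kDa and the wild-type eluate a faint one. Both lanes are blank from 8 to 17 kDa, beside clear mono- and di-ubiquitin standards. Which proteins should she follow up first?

She should start with the proteins enriched in the mutant over wild type. That ranking can mislead when an alanine mutant holds free ubiquitin, which is thought to block substrate entry and shows up as strong mono- or di-ubiquitin bands. Her blot detects the standards at those sizes and finds nothing there in the eluate. The mutant instead carries large ubiquitin conjugates, as a working trap should, so the usual analysis applies.

She first removes background by testing each bait against the tag, using twofold enrichment at a 5% false discovery rate as a starting threshold. She then divides each hit's intensity by the bait intensity in the same sample and calculates log2(mutant/wild type). Proteins with the largest reproducible positive values head the list.

Reciprocal and endogenous immunoprecipitations will establish whether these proteins bind the enzyme. To test whether they are also substrates, she purifies each in its ubiquitylated form, strips partners with 1 M NaCl, incubates it with recombinant enzyme or tag alone, and blots for loss of ubiquitin.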